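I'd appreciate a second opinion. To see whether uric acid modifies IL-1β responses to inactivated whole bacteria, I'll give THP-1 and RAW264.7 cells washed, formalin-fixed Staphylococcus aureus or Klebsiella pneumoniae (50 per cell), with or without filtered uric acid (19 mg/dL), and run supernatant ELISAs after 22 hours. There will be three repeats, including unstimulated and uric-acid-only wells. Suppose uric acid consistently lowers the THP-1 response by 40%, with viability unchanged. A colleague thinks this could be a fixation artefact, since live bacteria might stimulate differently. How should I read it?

The signal begins with bacterial ligands inducing pro-IL-1β. Fixation does change that stimulus, removing growth and active toxin secretion, but the same washed preparation goes into wells with and without uric acid. It therefore cannot create the difference by itself. Residual formaldehyde should be minimal after washing, and viability is unchanged. Uric acid might act differently during live infection, but the stated question concerns inactivated bacteria.

The uric acid could also change form. At 19 mg/dL, about 1.1 mM, it is supersaturated in culture medium, and filtration removes existing crystals without preventing new ones over 22 hours. Crystals, however, activate NLRP3 and would tend to raise IL-1β in bacterially primed cells, so they are a poor explanation for a fall. A look at the co-treated wells under polarised light would confirm that the urate stayed dissolved.

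Pro-IL-1β must then be cleaved and released, and whatever remains inside or is degraded never reaches the ELISA. Unchanged viability argues against cell loss large enough to explain 40%, leaving reduced synthesis, processing or release, all of which are real changes in the response. Retention matters especially in RAW264.7 cells, which lack the adaptor ASC and release little mature IL-1β. A weak or absent effect there would not contradict the THP-1 result.

The result should be read as a real reduction of about 40% in IL-1β released by THP-1 cells responding to fixed bacteria at this uric acid concentration, assuming matched solvent and pH. The colleague's point limits extrapolation to live infection but does not make the finding an artefact. Measuring pro-IL-1β in lysates would help locate the affected step, and live bacteria are needed only if the claim is to be extended to them.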